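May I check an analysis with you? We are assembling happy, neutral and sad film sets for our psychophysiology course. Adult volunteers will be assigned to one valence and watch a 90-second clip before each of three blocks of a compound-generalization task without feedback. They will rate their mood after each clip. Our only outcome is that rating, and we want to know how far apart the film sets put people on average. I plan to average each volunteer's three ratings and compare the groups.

Your averaging is fine. Pooling causes trouble in this design when the outcome is choices, because the clips' effect on choices shrinks across blocks even as they keep shifting reported mood. Your outcome is the rating itself, which shows no detectable weakening, so whatever makes the choice effect fade does not dilute your comparison.

Calculate one mean rating per volunteer and run a one-way analysis of variance with film set as the factor. Report the happy-minus-neutral and sad-minus-neutral differences with 95% confidence intervals, using all three ratings as you planned.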